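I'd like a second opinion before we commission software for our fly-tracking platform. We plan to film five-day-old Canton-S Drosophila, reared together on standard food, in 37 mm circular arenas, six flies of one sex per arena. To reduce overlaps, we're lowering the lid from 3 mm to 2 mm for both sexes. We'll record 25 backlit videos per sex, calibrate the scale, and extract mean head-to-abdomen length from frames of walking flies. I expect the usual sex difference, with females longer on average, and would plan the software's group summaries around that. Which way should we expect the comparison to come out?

Five-day-old Canton-S females are normally longer than males, and shared rearing on standard food gives no reason for that to change. A reversal would have to arise between loading the flies and averaging their measurements.

The lower lid is the first candidate, since it could affect the larger sex more. A walking fly stands roughly a millimetre or a little more in height, so 2 mm still leaves room for females to walk. It restricts jumping and climbing over neighbours, but should not compress their bodies. Flies may still walk on the ceiling, and the sexes could differ in how often they do so. At an ordinary camera distance, however, a millimetre of height changes magnification by around one percent or less, far below a sex difference on the order of ten percent or more.

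Backlighting then turns each fly into a silhouette. Wings extend beyond the abdomen, and males may spread them at other males, but wings transmit much more light than the body and can normally be separated by thresholding. Even including folded wings would favour females, whose wings are longer. Touching males could merge into one long object, although six flies in a 37 mm arena leave plenty of isolated views, and merged outlines are routinely rejected.

Keeping only walking frames favours active individuals and removes many curled or grooming postures. To invert the result, that filter would have to retain unusually small females and unusually large males throughout 25 videos per sex, which is implausible. Flies on the side wall may look shortened, but the lower lid should make that posture less convenient.

Females should come out longer on average, with high confidence, although individual measurements may overlap. The software can be commissioned as planned, with each video serving as the replicate in the group summaries.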